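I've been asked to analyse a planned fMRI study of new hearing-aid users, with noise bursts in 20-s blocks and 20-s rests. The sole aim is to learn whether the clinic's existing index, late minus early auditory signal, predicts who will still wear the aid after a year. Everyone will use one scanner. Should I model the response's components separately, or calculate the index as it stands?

I'll be comparing groups on a composite number, and such numbers can shift for unintended reasons. A hovering-pipette microscope, for example, reports differences in surface charge as differences in height. Here, each burst's undershoot lowers later responses, so people with weak undershoots may look as though they adapt less.

But that becomes an error only when someone reads the index as adaptation. My job is to find out whether it predicts hearing-aid use. If it succeeds entirely because of undershoot, it still succeeds, and removing that component would test a different predictor.

I'll take the second route: calculate late minus early exactly as the clinic defines it, and assess its predictions in held-out participants.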